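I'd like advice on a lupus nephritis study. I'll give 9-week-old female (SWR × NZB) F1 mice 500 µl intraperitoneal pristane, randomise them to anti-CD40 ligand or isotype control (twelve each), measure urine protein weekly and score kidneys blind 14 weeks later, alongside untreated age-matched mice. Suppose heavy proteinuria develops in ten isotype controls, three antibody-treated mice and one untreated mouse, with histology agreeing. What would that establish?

The first consideration is whether pristane produced the disease being treated. These mice develop nephritis spontaneously, but at 23 weeks of age only one untreated animal has heavy proteinuria, against ten of twelve given pristane and isotype control. Assuming a similarly sized untreated group, most disease at this point is attributable to acceleration by pristane.

One possible concern is that accelerated disease could be too aggressive to respond, concealing the benefit of a drug that works in spontaneous lupus. That would matter if the treatment had failed. Here, incidence falls from 83% to 25%, so the model is evidently responsive. Its severity might affect the size of the benefit, but could not create a difference between randomised groups given the same pristane dose. A two-sided Fisher's exact test gives a probability of about 0.01, although twelve mice per arm leave the effect size imprecise.

Another concern is that urine protein might fall without the kidneys being protected, for example through changes in urine concentration. Such an effect would have to misclassify several mice, and it would not explain the agreement of blinded histology. The isotype arm also accounts for injections and nonspecific effects of immunoglobulin.

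The result would therefore establish that anti-CD40 ligand substantially reduces the development of pristane-accelerated nephritis in female (SWR × NZB) F1 mice over 14 weeks, with a risk reduction of roughly 70%. It would support a role for CD40 ligand in this disease and show that the accelerated model can detect a treatment benefit. Assuming dosing begins before proteinuria, the finding is one of prevention or delay. Lasting protection would require longer follow-up, and reversal would require treating mice with established nephritis.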